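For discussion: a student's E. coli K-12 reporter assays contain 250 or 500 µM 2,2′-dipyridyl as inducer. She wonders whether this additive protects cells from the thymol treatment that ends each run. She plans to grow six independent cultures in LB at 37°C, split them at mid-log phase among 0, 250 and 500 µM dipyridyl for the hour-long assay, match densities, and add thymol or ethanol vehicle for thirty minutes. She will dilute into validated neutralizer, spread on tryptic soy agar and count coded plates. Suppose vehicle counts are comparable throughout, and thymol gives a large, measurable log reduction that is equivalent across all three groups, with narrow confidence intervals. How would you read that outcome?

The possibility of protection is reasonable, because dipyridyl binds ferrous iron and could limit any killing that depends on iron-driven radical chemistry. Thymol, however, can kill by disrupting membranes directly. So we should ask whether real protection could have been hidden somewhere between the culture and the colony count.

One route would be killing so complete that every group hit the detection limit, but here the reduction is measurable. Another would be thymol continuing to act after sampling and erasing a difference, which the validated neutralizer makes unlikely. Dipyridyl could also slow growth and change the amount of thymol available per cell, but densities are matched, and comparable vehicle counts show that we start with similar viable numbers.

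Could the iron in LB have swamped the chelator? LB contains very roughly 10 to 20 µM iron, so even at three dipyridyl molecules per iron, both doses are in excess. More importantly, these are the concentrations, medium and exposure time of her reporter assays. Whether stronger chelation would protect is a separate question.

The step her controls reveal least about is recovery. Injured cells can die on the agar, where dipyridyl has been diluted away and iron is available again, so all three groups might share some late oxidative damage. That would matter if she concluded that thymol kills independently of iron or radicals. But she is asking whether the additive in her assay leaves more cells able to grow after treatment, and plating without it measures just that. Adding chelator to the agar would test an exposure her runs do not involve.

We would read the outcome as good evidence that 250 and 500 µM dipyridyl give no meaningful protection against this thymol treatment, as measured by colony recovery. The narrow intervals make the risk of a sizeable missed effect low, and we are fairly confident she should go ahead as planned.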